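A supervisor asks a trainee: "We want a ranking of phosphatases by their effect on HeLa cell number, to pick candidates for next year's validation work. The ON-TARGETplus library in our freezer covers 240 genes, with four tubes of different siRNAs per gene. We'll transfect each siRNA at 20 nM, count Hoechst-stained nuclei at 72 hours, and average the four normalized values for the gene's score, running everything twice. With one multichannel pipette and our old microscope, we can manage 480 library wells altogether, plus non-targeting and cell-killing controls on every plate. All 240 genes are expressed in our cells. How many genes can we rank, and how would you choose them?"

Four siRNAs tested twice take eight wells per gene, so our first calculation gives 60 genes. Expression cannot narrow the list, and choosing by prior interest would leave three quarters of the library untested. But that calculation assumes that each siRNA needs its own well. They come in separate tubes, yet we only intend to keep one averaged score per gene. If we mix the four before transfection, two wells per gene cover all 240 in 480 wells.

We should ask what mixing loses. At 20 nM total, each siRNA falls to 5 nM, and a weak one could compete with a strong one for loading into RISC. Effective siRNAs generally work well at that concentration in readily transfected HeLa cells, though, and four-siRNA pools are a standard format for this chemistry. A pool won't reproduce the arithmetic mean of four separate phenotypes, but we want a measure of gene knockdown, and that mean is itself diluted by ineffective siRNAs. We can't be sure a pool will score genes as reproducibly, since findings on that differ between labs.

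We also lose the ability to see whether the four agree, so one toxic sequence could put an innocent gene near the top. The planned average is vulnerable to that too, while pooling lowers each sequence's dose and the chemical modification reduces seed effects. Some false hits will remain, but next year's validation can remove them. It cannot recover a strong candidate among 180 genes we never screened.

As for workload, making the pools takes 960 transfers, done once, with no additional wells to transfect or image. The controls are already budgeted separately, and we keep both runs.

We can therefore rank all 240 genes, with no preselection, using one pool per gene at 20 nM total in duplicate, and test the leading candidates' siRNAs individually during validation. The risk of carrying forward a few off-target hits is much less costly than that of missing most of the real ones.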